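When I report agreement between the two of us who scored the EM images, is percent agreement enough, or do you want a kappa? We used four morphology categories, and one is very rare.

Report both, because percent agreement is easy to read but doesn't allow for the matches you would get by chance, which can be substantial when one morphology dominates. For two scorers and unordered categories, use unweighted Cohen's kappa. Weighted kappa only makes sense if the categories form a real progression.

I would include the following:

1. Give the number of particles or images scored, and say whether you worked independently and blind to condition.
2. Report percent agreement and kappa with a 95% confidence interval, using your original calls before any discussion. If you scored many particles per micrograph, bootstrap the interval by micrograph, since those particles share staining and image quality.
3. Put the four-by-four table of your calls against your colleague's in the supplement, so readers can see which categories get confused.
4. Give specific agreement for the rare category, with raw counts. This is twice the number you both assigned to it, divided by the sum of your individual totals. If you called six, your colleague called four, and three were shared, that is 60%.
5. Say how you settled disagreements for the final analysis, whether by consensus or a third scorer.

Kappa can look modest despite high agreement when most particles fall into one category. If that happens, keep it and add Gwet's AC1, which is less sensitive to the imbalance. Equally, a good overall kappa can hide poor agreement on the rare class.

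If your conclusion depends on that class, have someone assemble a coded set enriched for likely examples, mixed with lookalikes, and both score it afresh. Report that result separately, because enrichment changes kappa.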